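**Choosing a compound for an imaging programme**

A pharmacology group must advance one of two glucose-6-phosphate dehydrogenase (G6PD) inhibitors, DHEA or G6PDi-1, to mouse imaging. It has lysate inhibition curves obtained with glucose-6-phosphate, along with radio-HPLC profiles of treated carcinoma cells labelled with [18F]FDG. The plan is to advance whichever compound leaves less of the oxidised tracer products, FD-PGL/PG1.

Before ranking anything, knock down G6PD and hexose-6-phosphate dehydrogenase (H6PD) separately in intact cells, confirm depletion by immunoblot, and measure FD-PGL/PG1. Losing G6PD can lower it substantially while losing H6PD barely matters, yet both drugs can raise it and tracer uptake. The proposed ranking could therefore discard an effective inhibitor. Repeat the lysate assays with FDG-6-phosphate, since glucose-6-phosphate curves cannot predict even the direction of the tracer's response. Findings vary between laboratories and lack confirmation in animals, so check your model. If drug and knockdown disagree, choose another ranking endpoint.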